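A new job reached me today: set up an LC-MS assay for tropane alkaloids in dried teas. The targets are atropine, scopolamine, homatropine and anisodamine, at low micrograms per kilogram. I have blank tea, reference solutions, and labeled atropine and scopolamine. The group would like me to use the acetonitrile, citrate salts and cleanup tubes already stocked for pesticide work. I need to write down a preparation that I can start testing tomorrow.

The decision that matters most is whether to wet the tea. Habit says yes, but these are bases. Their neutral fraction is 1/(1 + 10^(pKa − pH)). With pKa values near 9.8 for atropine and 7.6 for scopolamine, less than 1% is neutral at pH 5 to 5.5. I should expect distinctly weaker peaks with water, most likely because the ions stay in the layer I don't collect. I'll start without it.

I'll weigh 2.5 g of dry powder, add the labeled standards and 20 mL of acetonitrile, vortex for a minute, and shake for 30 minutes. Anisodamine may gain nothing from the shaking, but the others should.

Next comes about 1.6 g of magnesium sulfate, sodium chloride, trisodium citrate and disodium citrate, mixed 4:1:1:0.5. After another minute of vortexing, I'll spin at about 3,600 × g for five minutes. I'll clean 6 mL with 150 mg of primary secondary amine and 900 mg of magnesium sulfate and spin again. Then I'll dry 5 mL under nitrogen at 40 °C, take it up in 250 µL of methanol, and filter.

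The case against water is slim, and validation extends only to green tea, so I'll run a hydrated version with the same acetonitrile volume. Each version needs blank tea spiked before extraction (A), blank extract spiked afterward (B), and a solvent standard (C), all at equivalent final concentrations. From raw areas, A/B gives absolute recovery, and B/C below one shows suppression. Corrected recoveries could sit near 100% either way, so they won't guide my choice. Water goes in only if the raw figures support it.

Lastly, alkaloids lodged in plant fragments may be harder to extract than my spikes. I'll obtain naturally contaminated material and check my result against an acidified aqueous methanol extraction.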